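# Naming dye-filled amphid neurons in *Pristionchus pacificus*

In young adult *P. pacificus* hermaphrodites, DiI fills five amphid pairs, including a dorsal trio resembling ASK, ADL and ASI of *Caenorhabditis elegans*. However, the ADL-like axon belongs to the posterior cell instead of the middle one. Copying names by position, as you would within *C. elegans*, therefore probably puts them one cell too far forward. Position and DiI still identify the other two pairs, AM1 (ASH) and AM8 (ASJ).

The trio's posterior cell, AM2, is well supported as ADL. By electron microscopy, it has the only amphid axon that bypasses the commissure and branches dorsally and ventrally, although it has one cilium where *C. elegans* ADL has two. DiO fills only AM2 and AM8, so the dyes are not interchangeable.

The middle cell, AM4, is likely ASK. The anterior cell, AM9, is likely ADF, mainly because of the distinctively bulbous base beneath its two cilia. AM3 also has two cilia but does not fill.

The likeliest explanation, which has not been shown, is that ADF fills in this species while ASI does not. Keeping the *C. elegans* order would instead require changes to both axons and endings. AM numbers hold either way, so record them beside any borrowed name.

A workable approach combines axon route, position and dye uptake. Wash well-fed worms once in M9, then incubate for two hours at about 23°C in 300 µl M9 with either dye diluted 1:150 (6.7 µM). Wash twice in 800 µl M9 and leave for about 30 minutes on OP50-seeded NGM.

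The *Ppa-odr-7* reporter labels AM9 and AM7. The *Ppa-odr-3* reporter labels AM3 and, less robustly, AM4, so a missing AM4 signal means little. These reporters help you find cells again but cannot confirm homology, because their cells were named from the same anatomy and their patterns differ in *C. elegans*.

This map applies to young adult hermaphrodites of strain PS312. It is not established for dauers, males or other strains, and it does not establish the cells' functions.

Before ablating or assigning expression, stain separate batches with DiI and DiO:

- If the single dorsal DiO cell on each side matches the DiI trio's posterior position, call it AM2 and count forward.
- Otherwise, verify the stain on *C. elegans* and trace axons before naming.
- Without checking, provisionally assign AM9 (ADF), AM4 (ASK) and AM2 (ADL), front to back.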